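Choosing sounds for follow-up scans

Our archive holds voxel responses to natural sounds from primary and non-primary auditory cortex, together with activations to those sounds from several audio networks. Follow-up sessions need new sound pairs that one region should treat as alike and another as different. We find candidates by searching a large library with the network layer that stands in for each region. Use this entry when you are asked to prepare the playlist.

1. Drop networks that fail to outpredict a spectrotemporal filterbank, since they make poor stand-ins.
2. Assign layers twice, because the playlist inherits this choice and bootstrapping one metric hides its dependence on that metric. First take the median best layer across voxels from cross-validated, reliability-corrected ridge regression. Then use representational similarity analysis, maximising the Spearman correlation between layer and region dissimilarities (1 − Pearson r for each sound pair). Only regression can discount features that cortex lacks.
3. Convert winners to (index − 1)/(number of layers − 1) and average across listeners, so that networks share a scale.
4. Correlate depths over network-region pairs, both between metrics and between listener halves within each metric. This is the essential check. If halves disagree, the assignments are noisy. If halves agree far better than metrics do, extra scanning is unlikely to settle the layer.
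5. Search with a single layer only where the metrics agree. Elsewhere, keep sound pairs for which both candidate layers predict the intended contrast, since neither metric is known to be right.
6. Record the metric behind every layer, so that a failed prediction can be traced.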